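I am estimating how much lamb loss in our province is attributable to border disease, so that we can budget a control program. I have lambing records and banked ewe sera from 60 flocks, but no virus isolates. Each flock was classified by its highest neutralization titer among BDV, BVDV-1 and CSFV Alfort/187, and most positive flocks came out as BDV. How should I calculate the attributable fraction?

Recheck the exposure labels first. Ewes infected with a CSFV-related ovine pestivirus often neutralize BDV better than genotype 1 CSFV such as Alfort/187, so their losses could be charged to border disease. Have the sera retitrated in parallel, adding two genotype 2 CSFV strains and ideally the ovine virus. Using each species' highest titer, count a flock as probable BDV only when BDV consistently leads fourfold. Where genotype 2 exceeds BDV and BVDV fourfold, classify the flock separately and ask the veterinary authority to exclude CSFV. Then estimate your fraction.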